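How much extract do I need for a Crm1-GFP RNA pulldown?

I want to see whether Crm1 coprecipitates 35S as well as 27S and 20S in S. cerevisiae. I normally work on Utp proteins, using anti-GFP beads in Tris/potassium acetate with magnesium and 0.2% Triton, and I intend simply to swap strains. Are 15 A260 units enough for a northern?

Change your binding and wash buffer first. Use 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease and RNase inhibitors. Your Utp buffer can leave Crm1 at background for all three RNAs, however well the bait is captured.

Mix your 15 units in 250 µl with 500 µl of the new buffer, keeping NP-40 at 0.2% final throughout. Bind for two hours at 4°C and wash four times. You needn't add GTP-locked Ran, and EDTA won't prevent recovery.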